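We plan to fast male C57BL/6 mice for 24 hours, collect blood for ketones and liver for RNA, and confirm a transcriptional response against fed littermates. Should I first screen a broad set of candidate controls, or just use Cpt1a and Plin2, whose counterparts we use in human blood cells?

You would be sharing controls between species, which can mislead when their only support comes from the other organism. In mouse peripheral blood mononuclear cells (PBMCs), for unknown reasons, these PPARα targets can make a good fast look unsuccessful: Cpt1a shows no clear rise and Plin2 falls. There, one looks for decreases in Srebf1, Insig1 and Scd1. Labs' results are mixed, so check that if you ever move to those cells.

Your RNA, however, comes from liver. Induction of PPARα targets in fasted mouse liver is textbook physiology, so your expectation doesn't rest on human blood at all. Skip the screen, run Cpt1a and Plin2, and expect both to be higher than in the fed littermates.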